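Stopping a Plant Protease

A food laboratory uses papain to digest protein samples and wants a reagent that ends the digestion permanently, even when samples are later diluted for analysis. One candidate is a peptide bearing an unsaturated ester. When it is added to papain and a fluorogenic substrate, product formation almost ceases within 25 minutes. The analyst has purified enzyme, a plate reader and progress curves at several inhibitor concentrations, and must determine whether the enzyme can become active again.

The usual approach is to preincubate until the progress curves have flattened and then dilute, but this allows time only for inhibition to develop. A mild Michael acceptor may hold the enzyme in a tight, dissociable complex for hours before the attachment becomes permanent. Both states are inactive, so even five half-lives taken from a progress curve can leave a slow inactivator looking reversible. The remedy is to vary the preincubation time.

First, mix enzyme with excess inhibitor, for example 100 nM with 500 nM, and hold samples for 1 hour and for 12 hours. Prepare a vehicle control and known reversible and irreversible inhibitors for each duration. A protease can lose a sizeable share of its activity overnight, and a fresh control would credit that loss to the inhibitor.

Next, dilute each sample 100-fold into substrate at about five times Km and record product, P, against time, t. Fit curved traces to

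P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k,

where vᵢ is the initial rate, vₛ the final rate and k the recovery rate constant. Divide vₛ by the rate of the equally aged control to obtain the recovery, R.

Then compare the two durations. Negligible recovery at both indicates irreversible inhibition on that timescale. Substantial, unchanged recovery indicates reversibility over the period tested. Recovery that sinks towards zero suggests slow irreversible inactivation. If it is still sinking, add time points and, assuming first-order loss, use the slope of ln R against preincubation time to estimate the wait.

Finally, check any low recovery, since a tight reversible inhibitor can produce it too. Inspect the trace for upward curvature, remove free inhibitor, and use native mass spectrometry to see whether an adduct withstands high collision energy. Without such evidence, the slow chemical step remains an inference.

Always state the preincubation time. Twelve hours is only a starting point, requires that enzyme and compound survive, and may not suit even a closely related protease.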